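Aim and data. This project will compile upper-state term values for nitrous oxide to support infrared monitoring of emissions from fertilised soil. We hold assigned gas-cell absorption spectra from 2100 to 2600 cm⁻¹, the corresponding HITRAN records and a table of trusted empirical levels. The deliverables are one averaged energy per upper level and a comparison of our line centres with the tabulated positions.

Label verification will precede all grouping. An otherwise correct record may carry the wrong P/Q/R branch, placing its energy under the wrong upper J. Neighbouring levels lie about 2BJ apart, where B is the rotational constant, or roughly 17 cm⁻¹ at J = 20 here. One misplaced line could therefore ruin an average. Evidence for frequent errors comes from a different molecule, so we will determine our own rate and use the supplied labels if it is negligible.

Fully assigned records will be linked to their parent list, located through the reference codes, using only lower-state assignment, position and intensity. We will require identical lower states, positions within 0.005 cm⁻¹ and intensities within twofold under common temperature and abundance conventions. Tighter and looser limits will test stability.

For each disputed label, we will select the allowed trusted level that reproduces E″ + ν, then amend branch and parity while retaining the original entries.

Averaging and comparison will follow, without a wavenumber restriction. Purely calculated positions will be excluded from averages. Relabellings, position differences and unmatched records will be reported separately.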